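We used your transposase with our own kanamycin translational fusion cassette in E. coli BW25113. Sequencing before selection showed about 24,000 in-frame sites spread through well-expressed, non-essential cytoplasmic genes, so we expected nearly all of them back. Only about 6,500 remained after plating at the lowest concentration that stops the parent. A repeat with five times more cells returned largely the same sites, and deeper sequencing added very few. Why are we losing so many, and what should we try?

Most of the missing sites probably make fusions that don't give enough active enzyme. In E. coli, kanamycin fusions can survive mainly at the extreme ends of genes, even in non-essential genes at the parent's MIC, so recovering about a quarter is plausible. Mid-gene insertions may leave a partial domain that impairs the enzyme, or destabilise the transcript, though neither explanation is established. Your repeat and deeper sequencing largely rule out undersampling.

The pattern varies between labs and reporters, so check it in your data. Bin sites by relative position in the gene, with narrow bins at the ends, and divide selected in-frame sites by input in-frame sites in each bin. Look for peaks at both ends and a sparse interior. If whole genes drop out in order of expression, the problem is more likely too little protein under your plating conditions. Then rebuild about six lost fusions and a few survivors, measure their MICs, and blot soluble and pellet fractions.

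For the next selection, I'd allow one to two hours of drug-free recovery and compare 37 °C with 25 to 30 °C, which often helps folding. Recheck the parent's MIC at each temperature, and track out-of-frame sites as your background. Simply lowering the kanamycin will let nonresistant cells through.

If that gains little, try a flexible glycine and serine linker of 10 to 15 residues, or switch to translational coupling so the enzyme is made separately. If you only need to identify translated genes, your 6,500 sites may already be enough. If not, size a larger library from your measured recovery. Score by gene, accept hits confined to the ends, and don't treat a missing site or an empty interior as evidence against translation.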